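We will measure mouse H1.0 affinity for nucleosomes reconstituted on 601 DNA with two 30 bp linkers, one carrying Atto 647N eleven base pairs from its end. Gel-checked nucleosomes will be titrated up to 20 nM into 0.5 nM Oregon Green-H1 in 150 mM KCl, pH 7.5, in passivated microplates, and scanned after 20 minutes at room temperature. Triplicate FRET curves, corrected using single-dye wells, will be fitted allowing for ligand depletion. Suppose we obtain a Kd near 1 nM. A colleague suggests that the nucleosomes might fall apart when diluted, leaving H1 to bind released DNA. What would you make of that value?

Consider what a nucleosome experiences after leaving your gel-checked stock. It is diluted to nanomolar concentration or below, meets 150 mM KCl, and waits 20 minutes at room temperature. Its DNA ends breathe and rewrap many times, but freeing the DNA requires losing both H2A-H2B dimers and then the tetramer. The 601 sequence holds these tightly, the salt is mild, and passivation limits the surfaces that would capture departing histones. Once H1 arrives, it further restrains unwrapping.

Your colleague's mechanism is possible, since H1 binds naked DNA well and could give FRET there. However, the curve's midpoint falls at roughly 1.25 nM total nucleosome. For released DNA to account for that, it would have to occupy about 0.25 nM H1, requiring a substantial fraction of the particles to fall apart. That is unlikely so quickly under these conditions. Any dimer loss should be greatest at the most dilute points, which contribute little signal.

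I would accept about 1 nM as the apparent Kd for intact nucleosomes in this buffer. With 0.5 nM H1 and a depletion fit, that value is measurable, and 20 nM gives near saturation. A native gel of a 1 nM sample after the same incubation, imaged for Atto 647N, should reassure your colleague.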